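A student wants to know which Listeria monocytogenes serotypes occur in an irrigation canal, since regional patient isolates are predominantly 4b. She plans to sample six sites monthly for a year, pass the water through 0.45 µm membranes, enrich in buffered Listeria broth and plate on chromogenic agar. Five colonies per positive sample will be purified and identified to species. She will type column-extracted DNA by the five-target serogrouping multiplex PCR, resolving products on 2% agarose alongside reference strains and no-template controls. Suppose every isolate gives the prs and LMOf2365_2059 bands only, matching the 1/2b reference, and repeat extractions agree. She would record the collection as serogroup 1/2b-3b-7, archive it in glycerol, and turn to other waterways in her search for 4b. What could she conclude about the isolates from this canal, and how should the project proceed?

Let's follow a cell from the canal to the gel. The membrane could pass a few small cells, but we have no reason to expect it to sort them by serotype. Enrichment broth also stages a competition, so a minority strain could be overgrown before we pick five colonies. That limits any claim of absence from the water, although repeated sampling helps, and it cannot mislabel the isolates we do recover.

Could extraction carryover suppress a band? Column DNA is usually clean, two targets amplify, and repeat extractions agree. Provided her references include a 4b strain giving its full pattern, failed primers and poor gel resolution are also unlikely.

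Now let's ask what the bands represent. The prs product marks the genus, and LMOf2365_2059, also called ORF2819, is shared by 1/2b and 4b. The distinction therefore rests entirely on one missing product, ORF2110. That gene is a lineage marker, whereas the 4b surface antigen comes from sugars added to wall teichoic acid by other genes. A 4b strain that had lost the marker, or a primer site, could keep its antigen and match the 1/2b reference perfectly. Fresh extractions would repeat the error, and the controls would all behave.

We would normally consider that an uncommon exception. However, one pattern across six connected sites for a year could mean one resident clone, so her many isolates may amount to a single test of the marker. She would then leave the canal because of that one absent band.

She can conclude that the recovered isolates have the 1/2b-3b-7 PCR profile. I think that assignment is probably right, but there is a real risk that it conceals 4b. Before moving on, we should add one check: sequence the genomes of a handful of isolates spanning sites and seasons, examining clonal identity, the ORF2110 region and the teichoic acid genes. If these support the assignment, she can turn elsewhere, reporting that 4b was not recovered.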